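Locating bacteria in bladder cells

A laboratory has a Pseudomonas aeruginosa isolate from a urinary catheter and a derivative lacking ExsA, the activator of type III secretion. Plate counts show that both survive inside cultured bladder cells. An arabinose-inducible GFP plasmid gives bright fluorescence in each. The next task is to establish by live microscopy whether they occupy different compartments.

Choose each strain's label according to whether it can secrete. The parent should carry GFP under a type III secretion promoter and receive no arabinose. Only the derivative, which cannot activate this promoter, should carry the inducible plasmid.

Matching labels seem fairer, but inducing the plasmid can depress effector secretion and cytoplasmic spread. The parent then resembles its vacuole-bound derivative, even when brightness, viable counts and host death appear normal.

This effect is known from a single background and construct, so test a new isolate first. Compare the parent's spread under each label. Also grow it with and without the inducible plasmid, each with and without arabinose, trigger secretion with 2 mM EGTA, and compare precipitated supernatant proteins on a gel, normalized to culture density. Share the inducible label only if both secretion and spread are preserved.

In the main experiment, score location in invaded cells that exclude propidium iodide, and never compare brightness between promoters. The reporter overlooks bacteria with secretion switched off, so a complete vacuolar count requires inside/outside antibody staining of parallel fixed wells.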